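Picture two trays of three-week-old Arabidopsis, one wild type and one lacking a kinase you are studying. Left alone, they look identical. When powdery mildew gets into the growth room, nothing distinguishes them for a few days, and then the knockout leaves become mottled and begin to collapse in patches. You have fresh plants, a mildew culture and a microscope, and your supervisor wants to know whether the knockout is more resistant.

Your biggest decision is how many spores to apply, because the dose can set how soon and how strongly the plant responds. You may want one conidium per square millimeter, for tidy colonies to count on day five. But the leaf may still be fully alive then, and living cells are what this fungus needs. You could miss the resistance altogether.

So give both trays about a hundred conidia per square millimeter, check the dose on agar-coated coverslips, and wait seven days. Stain a leaf from each of ten or more plants per genotype with trypan blue. The colonies will have run together, so count mature conidiophores in five random fields and divide by their combined area. If a field is dead or empty, it still counts. Then repeat the inoculation.

Run the sparse version too, because it tells you about early resistance. And remember that the evidence for these exact settings is narrow. Watch your own plants, and aim to harvest about three days after their lesions appear.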